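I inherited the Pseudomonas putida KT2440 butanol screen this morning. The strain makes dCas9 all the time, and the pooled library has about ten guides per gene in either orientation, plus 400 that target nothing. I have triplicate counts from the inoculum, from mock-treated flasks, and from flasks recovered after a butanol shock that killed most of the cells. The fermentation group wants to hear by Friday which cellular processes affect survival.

The usual first move would be to keep the strongly repressing guides, which pair with the coding strand, and discard the rest. But with dCas9 always on, strong ribosomal guides will have vanished before the shock. Those genes are dosage-sensitive enough that mild template-strand repression still matters, so I would be discarding my only usable partial loss-of-function alleles.

I'll keep the strands apart and use only non-targeting guides as my null. From frequencies, I need log2(shocked/mock) for response and log2(mock/inoculum) for baseline cost. Genes with at least two reliably counted strong guides get scored on those. Essential genes that lost them get a labeled template-strand score, with flat results marked inconclusive.

Then I'll plot the weak guides by functional class. I expect translation genes to shift upward together, although that is an extrapolation from antibiotics in one species. Extra doublings in the mock flasks could also make slow growers look protected, so I'll request absolute colony counts on mild inducible knockdowns before claiming better survival.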